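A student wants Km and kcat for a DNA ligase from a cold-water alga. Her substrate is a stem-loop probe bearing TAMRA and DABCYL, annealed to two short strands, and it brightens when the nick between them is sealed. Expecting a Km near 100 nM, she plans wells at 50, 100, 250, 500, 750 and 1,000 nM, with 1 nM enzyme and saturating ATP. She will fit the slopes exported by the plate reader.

**1. What should she change first, and why?**

She should move most wells lower, using 11, 22, 45, 75, 110, 150, 190 and 225 nM in triplicate. Concentrated beacon can brighten late even though ligation proceeds normally. Those falsely slow rates would be expected to pull down both Vmax and Km.

**2. How can she find her own upper limit?**

The suggested ceiling of about 300 nM rests on little evidence, so she should add wells at 300, 600 and 1,200 nM and look for lags or falling rates. Any downturn needs checking with end-labelled, quencher-free substrate, ligated under matching conditions, stopped early and resolved on a urea gel. Substrate inhibition is a candidate only if fraction ligated × substrate concentration also drops. High points that show no lag and agree with the gel can stay.

**3. What does the shorter range cost?**

It costs precision. Twice Km gives only two-thirds of Vmax, so kcat = Vmax/[E] is extrapolated. She should confirm that her estimates survive removing the highest retained concentration, and switch to gel time courses if Km approaches the ceiling.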